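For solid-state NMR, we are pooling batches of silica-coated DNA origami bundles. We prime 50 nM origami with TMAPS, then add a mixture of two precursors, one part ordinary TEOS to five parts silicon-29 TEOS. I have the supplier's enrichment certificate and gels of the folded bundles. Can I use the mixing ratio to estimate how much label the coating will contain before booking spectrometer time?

People usually estimate composition from the feed, which can mislead when TEOS outpaces a bulky partner such as the disulfide silane BTDS. Your precursors are both TEOS and react at essentially the same rate, so use the ratio. The TEOS-derived silicon will have five-sixths of the certified enrichment plus one-sixth of natural abundance. TMAPS contributes additional unenriched silicon. Keep the normal 15-fold TEOS excess over nucleobases and the six-hour reaction. Coating outcomes differ among laboratories, so check protection in magnesium-free buffer before pooling.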